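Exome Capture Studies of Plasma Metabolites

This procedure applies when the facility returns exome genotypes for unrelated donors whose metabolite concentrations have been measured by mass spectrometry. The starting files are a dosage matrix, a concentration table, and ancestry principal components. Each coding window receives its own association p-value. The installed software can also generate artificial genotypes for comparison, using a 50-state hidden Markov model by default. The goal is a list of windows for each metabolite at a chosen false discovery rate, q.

1. Group tightly linked variants, since their effects cannot be reliably distinguished.
2. Replace the default artificial genotypes, known as knockoffs. Combined with marginal p-values, hidden Markov knockoffs can exceed q at 50 states, whether variants are rare or common.
3. Regress successive dosages on correlated neighbors outside their group and those neighbors' existing knockoffs, then add permuted residuals to the fits. This aims to preserve the correlations through which signal leaks. Make five sets jointly for stability.
4. Calculate ancestry-adjusted −log10(p) identically for all versions, so comparisons are fair. Subtract the median of the other scores from each window's top score to obtain its margin.
5. Count real winners R and knockoff winners K with margins reaching t. Accept real winners at the lowest t giving (1 + K)/(5 × max(1, R)) ≤ q, because this ratio estimates the error rate.
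6. Validate generator and score together, since calibration may not transfer to exomes. Process hundreds of traits simulated from your dosages with realistic causal effects. Average the noncausal share of selections, entering zero for empty runs.
7. Report the simulated rate if it exceeds q, because q would then understate errors.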